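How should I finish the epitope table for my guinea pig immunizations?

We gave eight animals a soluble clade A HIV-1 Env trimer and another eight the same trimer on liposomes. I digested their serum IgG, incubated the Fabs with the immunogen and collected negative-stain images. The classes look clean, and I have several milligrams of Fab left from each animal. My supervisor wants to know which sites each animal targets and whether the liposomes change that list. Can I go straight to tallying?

Best answer: First map every animal again on a related trimer it never received. The immunogen alone can miss antibodies, particularly at conserved gp41 sites such as the fusion peptide. A whole group can look negative at a site that some members target, giving you a false formulation effect.

A heterologous trimer may expose minor responses because abundant strain-specific Fabs no longer bind, or because it falls apart less readily. Both explanations are untested, and the evidence is too thin to predict how much you are missing. Here is how to find out.

1. Choose a stable, native-like trimer that conserves your sites of interest and binds your sera in ELISA. About 85% amino acid similarity is a reasonable start, though the optimum is unknown.
2. Split each animal's Fabs between separate tubes, one per trimer. Incubate 15 µg trimer with 0.5–1 mg Fab overnight, purify by size exclusion and image. Keep probes and conditions identical across groups, with similar particle counts. Repeating the matched complex also shows how much sampling alone changes a map.
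3. Score every epitope by animal and probe, and record trimer disassembly.
4. Count a site as targeted if either probe shows it. This union is the animal's minimum repertoire. You need both maps because the heterologous trimer can lose apex and other gp120 responses.
5. Compare formulations on each probe and on the union. A difference that vanishes may reflect dominance or detectability.
6. If a serum neutralizes another strain, map it on that strain's trimer too, and check assignments against mutant pseudoviruses. The map may still miss the neutralizing antibodies.
7. Check important negatives by competition or epitope-mutant binding assays. If the second probe adds sites, consider a third.

Label the remaining blanks "not detected with these probes."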